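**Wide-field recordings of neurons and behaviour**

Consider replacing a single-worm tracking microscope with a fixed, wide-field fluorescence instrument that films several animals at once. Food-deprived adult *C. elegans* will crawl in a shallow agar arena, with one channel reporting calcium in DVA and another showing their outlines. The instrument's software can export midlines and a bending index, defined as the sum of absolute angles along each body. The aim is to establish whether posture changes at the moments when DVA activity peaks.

Measure undulation and turning separately, and average both alongside the bending index around the same calcium peaks. In food-deprived adults crawling forward, undulation briefly grows and turning shrinks on average at DVA peaks, without a clear change in total bending. The two probably cancel, although the peaks might instead mark a phase of the bend that is divided differently between the measures. In either case, the exported index alone can miss the event, whichever camera supplies it.

1. Express each midline as 24 signed angles between successive segments. Check that the wide field resolves the body well enough, and omit frames in which coiling makes the midline unreliable.

2. Apply principal component analysis to pooled wild-type postures. The components are called eigenworms. Keep one set for all arenas, conditions and genotypes that will be compared directly.

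3. For each animal, subtract every angle's mean over time and project the result onto the eigenworms. Multiply the first two eigenworms by their projections, add them together and restore the means. This reconstruction is the undulation mode.

4. Subtract the reconstruction from the observed angles to obtain the turning mode. This describes the remaining body shape in each frame and is not a count of turns.

5. Sum the absolute angles of each mode and of the observed posture. Do not obtain turning amplitude by subtracting undulation amplitude from the total, since the amplitudes are not generally additive.

6. Select calcium peaks during forward movement. Exclude pauses as well as reversals, because DVA activity rises in both.

7. Align all three amplitudes to those peaks and compare windows of one to two seconds before and after. Average within each worm, and estimate uncertainty across worms.

Correlations calculated over an entire recording also overlook these short-lived changes. Carry out the peak-aligned comparison even when such correlations are negligible, and base the conclusion on all three amplitudes.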